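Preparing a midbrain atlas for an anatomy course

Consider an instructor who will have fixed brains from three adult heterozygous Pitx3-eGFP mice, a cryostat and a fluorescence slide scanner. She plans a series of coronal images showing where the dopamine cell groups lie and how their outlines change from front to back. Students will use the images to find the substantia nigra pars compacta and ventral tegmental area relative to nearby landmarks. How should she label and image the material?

The reporter alone is sufficient, because it marks virtually all TH-positive dopamine neurons in adult midbrain sections.

More care is needed when this line supplies sorted cells for a pooled dopamine profile or a subtype census. After papain dissociation and sorting, cells with little dopamine transporter can account for most of those sequenced, although tissue estimates are around one in ten. About half of these sorted cells with low transporter lack dopamine markers. Such work calls for confirming identity before pooling and for counting in tissue. The atlas, however, uses sections to show where cell groups lie. It needs good coverage, and some TH-negative green cells do not defeat that purpose.

The ordinary procedure therefore applies.

1. Cryoprotect the fixed brains in 30% sucrose in buffered saline at 4 °C until they sink, then embed and freeze them.
2. Cut coronal sections through the whole midbrain. Keep them in order, record their spacing and protect them from light.
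3. Select an evenly spaced series and inspect its native fluorescence. If the signal is faint, amplify it with an anti-GFP antibody and a fluorescent secondary, including a control without primary antibody.
4. Apply a nuclear counterstain to reveal the surrounding anatomy, wash, and coverslip in antifade medium.
5. Scan whole sections with constant settings that show dim cell bodies without saturating bright ones.
6. Match each image to a standard atlas level, using landmarks such as the cerebral peduncle, medial lemniscus and interpeduncular nucleus.
7. Outline the green cell groups, and compare the three brains to avoid mistaking a tear or an oblique cut for anatomy.
8. Caption the signal as Pitx3-eGFP labelling that includes the dopamine neurons, without asserting that every green cell makes dopamine.

The instructor should choose the best-preserved series and build the atlas from GFP and the counterstain.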